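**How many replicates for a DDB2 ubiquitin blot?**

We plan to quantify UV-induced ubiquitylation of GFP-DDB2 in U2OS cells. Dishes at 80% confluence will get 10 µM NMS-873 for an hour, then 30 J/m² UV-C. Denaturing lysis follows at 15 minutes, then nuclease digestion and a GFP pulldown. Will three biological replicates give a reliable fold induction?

**Best answer**

Before counting dishes, look at your order of events: you stop a disposal pathway, then ask for a burst of modification an hour later. When disposal also recycles the modifier, old conjugates can tie up the supply before the burst begins.

Here p97 helps return ubiquitin to circulation, and UV creates the sudden demand. You could underestimate induction in every replicate, with reassuringly small error bars.

Pretreatment with a p97 inhibitor, like MG132, can strongly suppress UV-induced DDB2 ubiquitylation, probably by depleting free ubiquitin. DDB2 may even build up at lesions while carrying less of it. Results differ between labs, so run a pilot. Compare vehicle, your pretreatment, and drug added at irradiation, each with and without UV. Divide ubiquitin signal by recovered DDB2, and normalize to unirradiated vehicle. Late addition is untested, so keep it only if it beats vehicle. Otherwise drop the drug, and set your replicate number from the scatter among drug-free repeats.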